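Boiled bacterial spores release dipicolinic acid, which absorbs ultraviolet light. Unidentified material can absorb at the same wavelength, so a mutant with almost none may look normal against a buffer blank. A specific terbium fluorescence assay exposes the difference.

In gels of silk and tissue matrix, rising fluorescence reports crosslinking. However, the matrix's native glow drops once the reagents are added, perhaps by oxidation, and the reaction is underestimated. Both assays mistake the sample's contribution for the target's.

Exercise.

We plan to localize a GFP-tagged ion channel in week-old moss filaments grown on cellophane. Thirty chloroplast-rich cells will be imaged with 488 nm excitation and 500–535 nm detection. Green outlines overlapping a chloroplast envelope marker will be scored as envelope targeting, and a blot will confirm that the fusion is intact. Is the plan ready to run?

Solution. The plan assumes a single source of signal in coloured material, where other contributors get counted as target. Chloroplasts correspond to the spore contaminant and the matrix, and as with spores, the error would be a false positive. In leaf protoplasts their autofluorescence can form green outlines. Moss may do likewise, giving the channel a location that it lacks.

The plan therefore needs another step. Ring shape, chlorophyll's red peak, marker overlap and the blot all leave the emitter unidentified. Check untagged moss for rings at identical settings. Then compare the rim's lifetime with those of definite GFP, typically 2–3 ns, and the chloroplast interior, or unmix their spectra. Score envelope targeting only for rings shown to be GFP.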